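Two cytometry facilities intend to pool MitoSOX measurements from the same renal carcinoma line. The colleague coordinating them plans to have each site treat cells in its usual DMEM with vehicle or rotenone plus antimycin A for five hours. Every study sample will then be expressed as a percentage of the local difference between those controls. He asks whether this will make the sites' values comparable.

In some renal carcinoma lines, these inhibitors leave MitoSOX close to baseline at 4–6 hours as long as glucose is present. His denominator could therefore be nearly zero, turning small fluctuations into large apparent disagreements between sites. In glucose-free medium, those lines respond strongly to the inhibitors while vehicle cells change little, so that is the better starting point.

The pattern is not uniform across laboratories, and each facility should verify it. Both should run four hours of vehicle or 0.5 µM rotenone plus 100 µM antimycin A, with and without glucose in otherwise matched DMEM. This antimycin concentration is exceptionally high, and other doses may not behave alike. They should compare live-cell medians within each medium, using a viability dye clear of the MitoSOX channel, because starvation kills SLC7A11-high cells this quickly.

If both sites get a clear shift with glucose, they can share one normal DMEM formulation. Otherwise, they should adopt the glucose-free control pair and begin pooling once it separates clearly at both.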